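**Equal treatment, unequal bias**

It is tempting to read an ion-conductance micrograph as pure height. Yet the probe hovers closer to strongly charged surfaces, making them look low, and averaging scans at opposite voltages leaves that error in place.

Likewise, using one electrode grid throughout does not make brain-wave speeds comparable. Intricate waves look disproportionately fast on a coarse grid, probably because their local directions partly cancel. Both measurements retain a second influence despite an apparently fair procedure.

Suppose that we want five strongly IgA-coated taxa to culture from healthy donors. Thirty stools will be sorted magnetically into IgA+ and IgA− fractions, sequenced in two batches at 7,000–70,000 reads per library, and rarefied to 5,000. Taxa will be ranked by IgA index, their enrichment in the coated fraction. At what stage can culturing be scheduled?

Here too, unequal inputs are made to look alike, and their differences may survive in the score. Rarefaction corresponds to the shared grid, and depth imbalance to charge or intricacy. Rare taxa might appear enriched in the deeper fraction, although that direction is unproven, and weeks could go into culturing the wrong ones.

Raw depth differences between paired fractions can influence the index despite equal rarefaction. Record each donor's log2(IgA+ reads / IgA− reads) beforehand, and test it as a covariate, with batch, for every taxon. Schedule culturing once five candidates still rank highly after adjustment and among donors with nearly balanced libraries.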